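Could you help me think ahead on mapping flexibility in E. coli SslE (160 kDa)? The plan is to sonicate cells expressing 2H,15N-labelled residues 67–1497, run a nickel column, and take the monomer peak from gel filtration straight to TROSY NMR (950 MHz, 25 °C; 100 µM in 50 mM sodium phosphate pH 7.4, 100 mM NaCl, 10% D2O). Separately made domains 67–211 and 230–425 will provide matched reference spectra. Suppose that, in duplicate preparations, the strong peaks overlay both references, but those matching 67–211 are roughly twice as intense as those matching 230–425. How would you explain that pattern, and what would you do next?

I start with tumbling. A rigid 160 kDa protein at 25 °C should give broad, weak amide peaks even with deuteration and TROSY, so strong peaks overlaying both references suggest folded domains moving faster than the whole molecule.

Could I be seeing clipped domains instead? Free pieces of roughly 16 and 22 kDa would give disproportionately strong signals, but gel filtration should separate them cleanly from the monomer. They would have to form or dissociate afterwards, releasing both domains in appreciable amounts and in a similar ratio in two fresh preparations. I think that is unlikely.

I also wonder whether incomplete amide back-exchange after growth in D2O weakens the second domain. That would mainly affect protected core residues, so it would not explain a difference that extends to exposed loops.

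My reading is therefore that both domains are folded and flexibly attached within intact SslE, with 67–211 reorienting faster. It is smaller and tethered at one end only, whereas 230–425 is tethered at both ends and sits beside the bulky core. That can readily give a twofold difference in height, although I would not translate it into twice the flexibility. Next, I would measure TROSY-based 15N R1, R1ρ and heteronuclear NOEs, expecting ordered interiors in both domains and a shorter effective correlation time for 67–211. I would run the recovered sample on a gel as a routine integrity check, then use SEC-SAXS with ensemble modelling to map how far the domains range from the core.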